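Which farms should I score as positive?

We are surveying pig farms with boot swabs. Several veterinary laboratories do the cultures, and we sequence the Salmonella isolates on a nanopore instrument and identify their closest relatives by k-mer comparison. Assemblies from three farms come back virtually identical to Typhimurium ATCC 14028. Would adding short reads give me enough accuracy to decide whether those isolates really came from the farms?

Better accuracy will not decide it. Descendants of that control strain occur in livestock and the environment, and even an error-free core genome can be identical to a laboratory stock. Your k-mer match has the same limitation, so discarding these farms could hide real positives.

Start by asking each veterinary laboratory which controls it ran and when. Contamination is unlikely if the strain was absent throughout handling, and more plausible if it was handled manually alongside your swabs.

Then inspect the full assemblies, first removing contaminants and any nanopore control DNA, which could be mistaken for an acquired phage. Engineered markers indicate laboratory origin. Natural plasmids or prophages gained relative to the reference favour time outside. Usually there are neither, which leaves the question open.

Check whether laboratories that do not use the strain have recovered close relatives, and ask the farms about feed, animal movements and laboratory contacts. Spend the short-read money on fresh swabs cultured independently.

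For now, score all three as provisionally positive with unresolved sources. Their similarity alone does not show spread between farms.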